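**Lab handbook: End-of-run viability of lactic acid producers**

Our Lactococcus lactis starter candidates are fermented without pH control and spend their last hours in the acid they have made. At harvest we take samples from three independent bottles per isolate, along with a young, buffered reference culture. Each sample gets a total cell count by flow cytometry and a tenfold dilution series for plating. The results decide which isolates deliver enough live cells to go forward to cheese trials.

Record an isolate's result only after its colony count has stopped rising. Cells injured by their own product can keep appearing for roughly five days, and related isolates need not keep the same pace. Reading them all on one early day could eliminate a slow isolate that actually survives best.

1. **Spread several dilutions on nonselective agar and retain them all.** Selective ingredients can suppress injured cells, and the best dilution will not be obvious until the end.
2. **Include the reference culture and unused plates.** The reference shows how promptly healthy cells appear. The unused plates help distinguish late recovery from contamination.
3. **Incubate at 30°C and dot the first visible colonies.** Label this number provisional, since it captures only the quickest survivors.
4. **Bag the plates, leave them at room temperature, and dot new colonies each day for five days at minimum.** Bagging limits drying, and the dots make additions easy to see.
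5. **Close the assay when all isolates have shown no additions on two consecutive days.** This is the essential step for separating survival from speed. The five-day allowance is borrowed from sparse E. coli evidence, so confirm it for every new isolate or harvest time.
6. **Calculate from plates that finish at 30–300 colonies.** This range limits both sampling noise and crowding. Use CFU/mL = colonies / (volume in mL × dilution as a fraction).
7. **Divide by total cells/mL.** This culturable fraction corrects for differences in culture density. Check for chains under the microscope, because a whole chain yields one colony.
8. **Log final CFU/mL, culturable fraction, plateau day and the ratio of first to final count.** Select on the final values, since delay alone does not predict survival. Early readings are comparable only among isolates with similar ratios.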